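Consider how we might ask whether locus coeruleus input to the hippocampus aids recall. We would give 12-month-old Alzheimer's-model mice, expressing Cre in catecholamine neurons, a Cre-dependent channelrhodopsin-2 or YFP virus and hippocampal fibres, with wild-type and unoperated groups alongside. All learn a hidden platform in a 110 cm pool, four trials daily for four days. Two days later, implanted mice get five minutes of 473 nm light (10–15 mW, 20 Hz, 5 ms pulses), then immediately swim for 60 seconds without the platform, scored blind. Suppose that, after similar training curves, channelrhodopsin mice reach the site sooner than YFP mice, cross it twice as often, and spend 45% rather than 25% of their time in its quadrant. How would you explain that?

The timing narrows the possibilities. The groups learned similarly and received light only after training, so a difference on the probe trial points to retrieval or performance rather than acquisition. A quadrant occupancy of 25% is chance, meaning that the YFP mice show no spatial preference after two days, whereas 45% represents a substantial bias towards the trained location.

One concern is that catecholamine release could arouse the mice and make them swim faster. That could shorten latency and increase crossings without improving memory. However, doubling crossings through speed alone would require roughly twice the distance in the same 60 seconds, an implausibly large change in mice that already swim competently. More decisively, a faster mouse searching at random still spends about a quarter of its time in each quadrant. Even leaving the wall more readily would not favour the correct one. Speed could contribute to the first two measures, and can be read from the existing tracks, but it cannot account for the quadrant preference.

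Another concern is that five minutes of light might warm the hippocampus or act as a cue. At a 10% duty cycle, mean power is only 1–1.5 mW, so heating should be slight. The YFP mice also receive the same surgery, tethering and illumination, leaving no good reason for these to produce the difference.

The likeliest explanation is that activating locus coeruleus terminals in the hippocampus improved retrieval of a spatial memory that had been stored but was poorly accessible in the Alzheimer's-model mice. Catecholamine signalling can outlast the light by minutes, so stimulation immediately before the swim is sufficient in principle. The result supports a role for this input in aiding recall, although distinguishing noradrenaline from co-released dopamine would require local receptor blockade.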